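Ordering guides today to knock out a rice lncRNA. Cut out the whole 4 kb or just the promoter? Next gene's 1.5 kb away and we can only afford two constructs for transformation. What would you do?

I'd use one construct for each, with two guides per deletion. Make the first a small promoter deletion of about 300 to 600 bp including the transcription start site, and the second the full 4 kb. The small one is usually easier to recover but may leave transcription from another start. The full one guarantees loss of the RNA but could remove regulatory DNA, or termination signals on either strand, letting surviving transcripts run into a neighbour.

Check orientation and transcript boundaries in public stranded RNA-seq before ordering. If the genes are head to head, that 1.5 kb may be a shared promoter, so leave it intact and make both deletions, one short and one long, from just downstream of the lncRNA start, sparing its poly(A) region.

Check the guides against your cultivar's sequence, aim for 20 to 30 independent T0 plants per construct, and measure both the lncRNA and its neighbour in homozygous T1s. Readthrough is hard to predict, so if the neighbour changes, compare mutant and wild type by strand-specific RT-PCR across the gap before concluding that the lncRNA regulates it.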